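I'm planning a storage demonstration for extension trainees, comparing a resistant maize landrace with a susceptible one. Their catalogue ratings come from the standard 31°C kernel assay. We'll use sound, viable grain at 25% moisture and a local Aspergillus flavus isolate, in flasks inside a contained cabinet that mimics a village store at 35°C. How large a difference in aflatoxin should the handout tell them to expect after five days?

Those labels were earned under one condition, and you are applying them under another. Organisms differ in where they perform well, so a contrast between them can owe much to the test environment. Most vaginal isolates of the yeast Candida, for example, seem harmless beside the reference strain in one culture medium, yet damage human cells in another that lets them form filaments.

Your catalogue may likewise show the resistant landrace at its best. A handout based on it could overpromise, and trainees would blame their technique or mislabelled seed.

Be prepared for no difference at all. Even a roughly fortyfold advantage at 31°C can disappear at 35°C, leaving both landraces heavily contaminated. The kernel's resistance probably gives way while the fungus keeps working, though the evidence is too thin to say whether yours will. Pilot both landraces at 31°C and 35°C simultaneously, with three flasks each, and repeat once. Confirm that they separate at 31°C, and don't discard the hot run if they converge. Write the handout from those results, and recommend the landrace for hot stores, or as a parent, only if it stays low at both.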